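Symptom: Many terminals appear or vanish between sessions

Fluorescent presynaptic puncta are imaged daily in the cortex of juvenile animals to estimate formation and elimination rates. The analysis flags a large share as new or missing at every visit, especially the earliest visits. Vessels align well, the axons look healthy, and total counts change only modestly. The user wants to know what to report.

**Likely cause:** The software assumes fixed locations, but developing puncta move, split and merge on a scale of minutes. Displaced puncta raise both the formation and elimination scores. Younger puncta travel farther, which can imitate a developmental decline in turnover.

**Adjustments that fail:** Removing small puncta leaves large ones that also move. Relaxing the distance tolerance confuses neighbors.

**Remedy:** Stop assigning identities across days, and reanalyze the daily series as follows.

1. Locate the same volume from vessel shadows. Count in 3D with unchanged settings, starting with apparent diameters of 0.5–5 µm.
2. Reject sessions affected by bone regrowth or a shift in mean punctum intensity.
3. Compute D = count/volume and net percentage change as 100 × (D₂ − D₁)/D₁. Use three-day bins if the series is noisy. Zero change does not imply zero turnover.
4. Inspect each field's curve before averaging, and account for fields from the same animal.

Then obtain individual dynamics from new recordings.

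5. At every age, capture stacks at 30-second intervals for up to 30 minutes.
6. Track in 3D, initially treating steps over 0.1 µm/s as movement. Raise this threshold if stationary jitter reaches it.
7. Set a size boundary from a Gaussian mixture fit to diameters, with 2.5 µm as a reference value. Give each class's moving fraction over a fixed window.
8. For mobile puncta, give speed, path length/movie duration and net displacement/movie duration.
9. Express splitting and merging separately as 100 × events/(puncta × minutes).

**Cautions:** The supporting evidence is narrow, and the size of the daily overestimate is unknown. Without a postsynaptic label, mobile spots may be synapses, unpartnered terminals or cargo. Return to daily matching only if your own movies show negligible movement beyond the matching radius.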